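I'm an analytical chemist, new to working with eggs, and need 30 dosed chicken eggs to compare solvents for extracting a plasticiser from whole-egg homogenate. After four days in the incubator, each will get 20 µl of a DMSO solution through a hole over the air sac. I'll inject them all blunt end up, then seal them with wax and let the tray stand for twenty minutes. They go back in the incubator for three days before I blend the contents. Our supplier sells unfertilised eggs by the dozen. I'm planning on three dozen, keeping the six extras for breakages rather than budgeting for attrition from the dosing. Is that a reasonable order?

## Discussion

The usual reason to buy many spare eggs for dosing is that embryos die or fail to develop, whether from the solvent, the injection or cooling. Yours are unfertilised, so there is no embryo to lose. Neither 20 µl of DMSO nor twenty minutes on the bench should make an egg unusable.

Spoilage is the next possibility, since you are keeping eggs warm for a week and piercing the shell partway through. Sound eggs resist bacteria fairly well, though, and a small, clean hole sealed with wax should cause few losses. The whites will thin and the yolk membranes weaken, but that hardly matters when you are going to blend them. Unfertilised eggs also form an air sac, which enlarges as they lose water, so your injection site will be there.

What could vary is how much plasticiser reaches the contents. A dose placed in the air sac lands on the inner shell membrane, and some may stay behind when you empty the egg. That would not cost you any eggs, but if each solvent received different eggs, differences in transfer could look like differences in extraction. Testing every solvent on portions of the same homogenate removes that problem, although recovery against the injected amount would still include any transfer loss.

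So three dozen is a reasonable order, and I am fairly confident that six spares will cover breakages with no extra allowance for dosing. Go ahead, and split each homogenate across the solvents you are comparing.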